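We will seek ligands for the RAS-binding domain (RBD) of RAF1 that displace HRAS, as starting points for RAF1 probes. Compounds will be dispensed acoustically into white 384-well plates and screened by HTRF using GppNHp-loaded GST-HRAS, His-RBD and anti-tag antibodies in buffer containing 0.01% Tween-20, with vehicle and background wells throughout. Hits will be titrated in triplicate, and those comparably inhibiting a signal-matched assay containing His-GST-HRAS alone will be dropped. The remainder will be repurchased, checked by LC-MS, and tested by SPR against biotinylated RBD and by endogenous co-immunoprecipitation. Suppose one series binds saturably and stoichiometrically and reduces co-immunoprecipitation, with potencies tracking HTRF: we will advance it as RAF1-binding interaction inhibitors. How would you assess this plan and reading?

A fall in HTRF signal means less energy transfer was detected between the antibodies, which could reflect displacement, quenching, optical interference or disrupted tag recognition. Your His-GST-HRAS counterscreen carries both tags on one molecule, so it retains the detection chemistry without needing the interaction. Compounds acting on detection should inhibit both assays, and matching the signals makes that comparison fair. A true RBD ligand should pass, because the counterscreen contains no RBD.

Compounds that bind HRAS, strip its magnesium or disturb its nucleotide could also pass that filter. However, those actions would not produce saturable binding to RBD by SPR. Aggregators and nonspecific protein disruptors are discouraged by the detergent and would be unlikely to bind stoichiometrically, with potencies tracking across a series. Repurchase and LC-MS address identity and degradation. They could miss a metal contaminant, but that contaminant would have to reproduce the expected SPR mass response and the potency ranking in all three assays, which is improbable.

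Reduced co-immunoprecipitation would be ambiguous alone, since toxicity, lower protein abundance or reduced RAS activation could all cause it, and a compound can act after lysis. Here it supports direct binding and inhibition already seen with purified proteins, and an unrelated cellular effect would have little reason to track both. It also argues against an artefact peculiar to tagged proteins or the isolated domain. The results would not distinguish binding at the RAS interface from allosteric inhibition, or establish selectivity over ARAF and BRAF, but you claim neither, and those are questions for probe development.

I would go ahead as planned and advance such a series as RAF1-binding interaction inhibitors. The assays have different weaknesses, and I see no likely artefact that would satisfy them all. I am fairly confident that the risk of misreading these compounds as starting points is low.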